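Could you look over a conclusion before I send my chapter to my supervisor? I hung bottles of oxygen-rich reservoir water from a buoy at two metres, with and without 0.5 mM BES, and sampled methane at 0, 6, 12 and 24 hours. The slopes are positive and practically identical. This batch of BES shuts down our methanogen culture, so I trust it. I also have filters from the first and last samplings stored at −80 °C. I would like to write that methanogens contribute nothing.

Extract those filters before you write that. Quantify mcrA and methanogen 16S rRNA genes and transcripts at both times, starting with the unamended bottles, and establish your detection limits.

Your culture test shows that the BES inhibits. In water like yours, though, it can also stimulate methane production, even many-fold where no methanogen activity is detectable. A real loss could thus be hidden by a gain elsewhere.

If sensitive assays find nothing, argue for a minor contribution. If mcrA is expressed, leave the contribution unresolved and write that BES caused no net change.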